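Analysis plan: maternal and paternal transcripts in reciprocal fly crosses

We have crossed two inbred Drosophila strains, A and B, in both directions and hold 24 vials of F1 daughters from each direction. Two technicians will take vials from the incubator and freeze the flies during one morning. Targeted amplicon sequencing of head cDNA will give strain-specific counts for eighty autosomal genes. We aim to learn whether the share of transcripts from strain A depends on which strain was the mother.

Each technician will alternate between the two cross directions throughout the session. Vials will be shelved as reciprocal pairs in randomised blocks and frozen pair by pair, with the first member chosen at random. We will log sequence, time, technician and shelf position.

Completing one direction first could mimic a parent-of-origin effect. The A and B alleles may follow different daily rhythms, and dividing one count by the other leaves that difference intact. Working quickly or shuffling libraries is no substitute for alternation. Drift may be modest in an incubator, so we will estimate it.

Before testing, we will plot direction against freezing sequence. Should the directions fail to overlap, we will declare the contrast confounded and repeat the collection, even if neither shows an internal trend.

Otherwise, each gene's precision-weighted model will be log2(A/B) = direction + block + technician + a polynomial of sequence within technician. We will use a cubic, reduced if usable vials are few. Our report will count sequence-dependent and direction-dependent genes side by side, and give direction effects both with and without the sequence terms.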